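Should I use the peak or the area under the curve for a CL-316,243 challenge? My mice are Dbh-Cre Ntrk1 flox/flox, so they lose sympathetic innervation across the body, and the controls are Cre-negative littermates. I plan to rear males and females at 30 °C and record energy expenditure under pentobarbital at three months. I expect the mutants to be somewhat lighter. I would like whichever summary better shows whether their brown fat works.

An average over a long window, which carries the same information as the area, is the better summary. However, neither option will answer your question under pentobarbital. This line can show a markedly blunted response with normal brown fat respiration and UCP1, and much of that deficit depends on the anesthesia. Inadequate oxygen supply from the heart and lungs is one possible explanation, and an unmasked insulin secretion defect is another. Neither is established.

Keep the rearing at 30 °C, starting at birth, because at room temperature sympathetic loss really does impair brown fat recruitment. Then do the calorimetry awake. Put the mice in individual metabolic cages at 33 °C and let them settle for 90 minutes. Inject saline, follow with CL at 1 mg/kg, and average the CL-induced expenditure across minutes 40–180, with the saline injection as time zero. Plot the time course as well, since an early window penalizes a mouse that is merely slow.

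Handle the weight difference with an ANCOVA containing genotype, sex and body weight, and compare genotypes within each sex. Expect some noise from activity and handling. Awake testing can remove most of the gap, though your males may still fall short.

Should you need anesthetized data for a conclusion, put both genotypes through both states in balanced order, with a washout between sessions. Keep dosing, handling, temperature and early and late windows matched. A bigger gap under anesthesia calls for the awake measurement, whereas one that changes only with the window suggests a difference in speed.

Even an awake deficit could reflect delivery of drug, oxygen or fuel. Digest the brown fat with type 1 collagenase at 2 mg/mL and measure oxygen consumption at baseline, then after CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM) in that order. Run mutant beside control and repeat with the chambers reversed. Add depot mass and thermogenic proteins, because basal-normalized rates miss total capacity.

Report the awake average, and reserve any claim of an intrinsic defect for cells that also respond poorly.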